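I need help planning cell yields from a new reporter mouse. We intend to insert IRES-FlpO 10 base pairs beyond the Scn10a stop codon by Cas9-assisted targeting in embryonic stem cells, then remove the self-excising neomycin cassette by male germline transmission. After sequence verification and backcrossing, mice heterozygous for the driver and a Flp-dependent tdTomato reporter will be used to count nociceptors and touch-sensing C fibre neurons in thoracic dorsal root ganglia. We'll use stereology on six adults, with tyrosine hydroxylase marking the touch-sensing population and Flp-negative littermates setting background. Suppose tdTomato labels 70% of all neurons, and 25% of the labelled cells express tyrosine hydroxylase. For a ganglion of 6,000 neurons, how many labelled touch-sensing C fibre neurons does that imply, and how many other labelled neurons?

I first ask what red fluorescence records. It marks cells in which Flp has removed the reporter's stop cassette at some point, so it reports a history of Scn10a expression. That includes most nociceptors and also the C fibre low-threshold mechanoreceptors, so overlap with tyrosine hydroxylase is expected. An IRES just beyond the stop codon preserves the channel's coding sequence, and any inefficiency in recombination is already included in the supposed 70%.

Could something else supply the tyrosine hydroxylase signal? Sympathetic axons contain it, but they wouldn't resemble a stained neuronal soma with a nucleus. Some visceral afferents also express it, but in adult thoracic ganglia the positive somata are predominantly the touch-sensing population, so I'd expect only a modest overcount. If that population were unlabelled, I'd see many small tyrosine hydroxylase-positive somata lacking tdTomato and few double-positive cells, quite unlike a quarter of all labelled neurons.

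Could the red signal arise without Flp? Reporter leak or autofluorescence would also appear in Flp-negative littermates carrying the reporter, and neither is likely to approach 70% of neurons.

So I get 6,000 × 0.70 = 4,200 labelled neurons per ganglion. Of these, about 1,050 are labelled touch-sensing C fibre neurons and 3,150 are other labelled neurons, leaving 1,800 unlabelled. I'd expect the 3,150 to be mostly nociceptors, although lacking tyrosine hydroxylase doesn't establish that for every cell.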